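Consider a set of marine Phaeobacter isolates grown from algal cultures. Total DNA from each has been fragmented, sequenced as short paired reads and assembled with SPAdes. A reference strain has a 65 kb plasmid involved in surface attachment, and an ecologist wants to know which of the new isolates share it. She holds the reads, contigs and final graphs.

Sequencing samples molecules roughly in proportion to their abundance. If the chromosome has depth D, a plasmid with c copies per chromosome should have depth near cD throughout its length. An absent plasmid attracts reads only at shared sequences, apart from contamination.

Assembly then builds a graph, simplifies it and derives contigs from what survives. Anything removed is missing from both outputs, and that can include an entire, well-sequenced plasmid. An empty search therefore has two explanations: the reads lacked the plasmid, or assembly lost it. Only returning to the reads separates them.

It follows that each apparent negative needs its trimmed reads mapped to the plasmid, with its own assembly included to reveal ambiguous matches. Two quantities test the predictions:

Breadth = covered plasmid bases / plasmid length.

Relative depth = median plasmid depth / median chromosomal depth.

Carriage predicts breadth near one and relative depth near c. Absence from the library predicts empty plasmid-specific regions, provided D is adequate. These criteria are reasoned rather than validated, so set cutoffs with confirmed carriers and negative controls, and examine intermediate cases by PCR on the same extract.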